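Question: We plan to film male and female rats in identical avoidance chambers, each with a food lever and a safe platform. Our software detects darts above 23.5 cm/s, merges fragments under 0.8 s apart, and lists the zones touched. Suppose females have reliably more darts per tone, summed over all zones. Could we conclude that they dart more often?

Best answer: Your events begin and end at a speed cutoff. Events defined that way lose their slow beginnings and endings, which may be where the origin and destination lie. A run from lever to platform could therefore be listed as platform-only, and a claim about routes would require relabeling with about a second of track on each side.

But you are summing over all zones. A dart filed under the wrong route is still one dart, so neither sex's total changes. Count the merged bouts as they stand, and compare the sexes with the rat as the unit. Given that result, you could conclude that females dart more often in this task.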